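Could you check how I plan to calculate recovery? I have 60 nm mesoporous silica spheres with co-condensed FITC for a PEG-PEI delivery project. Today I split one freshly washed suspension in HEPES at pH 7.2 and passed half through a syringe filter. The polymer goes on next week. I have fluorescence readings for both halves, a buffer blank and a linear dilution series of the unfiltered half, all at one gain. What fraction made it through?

Your existing readings will do. Direct comparison becomes misleading when one sample carries adsorbed PEG-PEI, which can strongly dim the embedded fluorescein and calls for alkaline dissolution with separate standards. Your particles have not met the polymer yet. Both halves contain the same bare material in the same buffer, so their brightness per milligram should match.

Check that the readings lie within your linear range, then calculate recovered fraction = (filtered − blank)/(unfiltered − blank). If the filter retained some liquid, multiply by the volume collected divided by the volume loaded.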